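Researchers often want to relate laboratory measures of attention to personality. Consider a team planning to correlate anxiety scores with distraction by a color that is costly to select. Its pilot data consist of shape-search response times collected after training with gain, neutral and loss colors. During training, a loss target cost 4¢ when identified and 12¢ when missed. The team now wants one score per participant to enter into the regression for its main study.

Begin by rebuilding training so that correct responses carry the loss, while errors and timeouts earn zero for every color. At present, identifying the loss target saves 8¢, so a correlation with anxiety could concern relative reward. No regression on these scores can separate the two.

Let correct loss responses produce −10¢ on 80% of occasions and +10¢ on the remainder. Invert the proportions for gain, and keep neutral unpaid. Participants told only that winning and losing are possible usually continue to respond. Because their accuracy still varies by color, always display the color with the fewest correct responses, resolving ties randomly. Otherwise, scores partly measure practice.

Define the score as test response time with the loss distractor minus that with the trained neutral distractor. Before interpreting it, confirm gain capture and check split-half reliability, since these differences are small. Also ask participants to explain their earnings, and test whether those mentioning color show more loss capture, as deliberate withholding predicts. Whether highly anxious people keep responding is uncertain, so examine their pilot timeouts by color and block.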